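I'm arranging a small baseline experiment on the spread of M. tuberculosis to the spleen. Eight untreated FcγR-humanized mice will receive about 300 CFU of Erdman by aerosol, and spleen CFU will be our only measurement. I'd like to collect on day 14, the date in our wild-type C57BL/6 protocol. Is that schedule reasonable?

Yes, it is. Borrowing the wild-type date becomes a concern when you count lung bacteria, because humanized mice run lower there at two weeks, which can leave less room to see antibody protection. Their spleens also lag after a dose of about 80 CFU. You are counting only spleens after about 300 CFU, and at that dose the early spleen gap is absent. Infect the eight animals together, collect their spleens on day 14, and plate your usual dilutions.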